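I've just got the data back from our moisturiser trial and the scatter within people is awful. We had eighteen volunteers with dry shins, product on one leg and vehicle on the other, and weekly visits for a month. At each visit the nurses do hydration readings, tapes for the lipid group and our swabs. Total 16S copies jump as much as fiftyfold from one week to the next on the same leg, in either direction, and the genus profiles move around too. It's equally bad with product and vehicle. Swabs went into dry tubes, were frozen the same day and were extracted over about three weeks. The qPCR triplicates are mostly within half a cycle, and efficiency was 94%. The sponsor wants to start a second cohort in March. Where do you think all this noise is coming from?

My best bet is collection, particularly swabbing skin that has just been taped. Tapes remove much of the surface flora, so if the order or position varies between visits, both load and profile will jump on either leg. Ask the nurses separately to demonstrate a visit, and compare swab area, wetting and pressure too.

Next is low biomass. Dry shins yield little DNA, so reagent contaminants can dominate weak samples and shift the profiles. Extraction batch differences come third. The qPCR itself is fine, as half a cycle is only about 1.4-fold.

Plot log copies against nurse, procedure order and extraction date. Low counts after taping point to collection, while steps between dates point to extraction. If weak samples resemble blanks or are rich in genera such as Ralstonia, their profiles are unreliable.

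For March, swab first, on a dedicated site that is never taped or probed. Use a 5 by 5 cm template and a premoistened flocked swab for a timed 30 to 60 seconds. Standardise time since washing, shaving and application. Extract each volunteer's samples together, with blanks and a whole-cell spike-in.

Before committing, try adjacent duplicate swabs on five people for two weeks. If duplicates still disagree widely, pool two swabs over a larger area.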